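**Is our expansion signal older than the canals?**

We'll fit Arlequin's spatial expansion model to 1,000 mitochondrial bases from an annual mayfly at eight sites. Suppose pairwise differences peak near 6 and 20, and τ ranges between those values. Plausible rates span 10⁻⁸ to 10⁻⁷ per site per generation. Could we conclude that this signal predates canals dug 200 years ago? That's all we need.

**Best answer**

Most people would query the uncertain rate, but even your fastest makes each difference worth 5,000 years.

More interesting is that you impose one event on data suggesting two, which makes a fitted parameter misrepresent the whole. This model can pass while τ follows only the dominant peak, giving sites with one history very different dates. That may well happen to you.

To change your answer, though, the peaks would have to lie on opposite sides of the canals' date. At the fastest rate they correspond to 30,000 and 100,000 years.

So run the ordinary fit, convert τ using years = τg/(2μL), and report that the signal long predates the canals, whichever peak it follows.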